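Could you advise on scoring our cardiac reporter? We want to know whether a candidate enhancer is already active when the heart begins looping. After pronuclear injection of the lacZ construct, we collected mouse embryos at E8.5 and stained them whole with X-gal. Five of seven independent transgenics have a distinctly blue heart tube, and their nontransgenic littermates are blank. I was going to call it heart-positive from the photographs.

Your embryos are at E8.5, before there is a blood-filled liver beneath the heart. Around E11.5, an apparently heart-only pattern would deserve xylene-free embedding and sectioning, because liver staining can go unnoticed, probably owing to that organ's colour and position. At your stage, hepatic endoderm is only just being specified and blood-forming cells have yet to colonise it. That source of confusion is absent, so go ahead with scoring the intact embryos.

Photograph each one from the front and side under consistent lighting, alongside a nontransgenic littermate. Check that the blue follows the same part of the heart tube in each positive specimen. Pronuclear injection gives random integration, for which the convention is agreement among three independent embryos, and your five satisfy it. Note any domain appearing in just one embryo as a possible insertion-site effect.

Report heart activity in five of seven transgenics, assessed by whole mount at E8.5. Keep the stage in your conclusion, since these specimens cannot tell you where the enhancer acts later.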